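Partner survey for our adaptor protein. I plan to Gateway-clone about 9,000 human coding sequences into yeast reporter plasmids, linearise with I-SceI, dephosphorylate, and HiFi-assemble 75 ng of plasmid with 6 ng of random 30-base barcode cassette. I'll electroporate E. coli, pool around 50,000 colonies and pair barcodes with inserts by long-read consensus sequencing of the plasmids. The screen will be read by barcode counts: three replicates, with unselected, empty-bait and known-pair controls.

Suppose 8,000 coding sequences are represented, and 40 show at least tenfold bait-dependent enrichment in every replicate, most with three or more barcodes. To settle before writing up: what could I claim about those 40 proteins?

I'll follow one coding sequence through to its count. Cloning and bacterial growth can lose it, especially if it is long or toxic, and 50,000 colonies give only about six barcodes per represented sequence, unevenly spread. In yeast, its product may misfold or miss the compartment where the reporter works. These losses hide partners, but they don't create my 40.

Could a barcode be credited to the wrong insert? Random 30-base sequences will essentially never collide, and I read barcode and insert together after assembly, so earlier rearrangements are visible. A stray misassignment, yeast mutation or PCR jackpot could inflate one barcode, but it would have to strike the same coding sequence three times independently to explain most of my hits. That is implausible, although hits with only one or two barcodes have less protection.

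Next, the protein has to turn into a growth advantage. A prey that activates the reporter or improves growth by itself would also rise in the empty-bait or unselected controls, so it cannot explain tenfold bait-dependent enrichment. What reaches my final count is therefore a real response to the two proteins being expressed together in yeast.

I can claim 40 reproducible, bait-dependent candidate interaction partners among about 8,000 coding sequences screened, most supported by at least three independent barcodes. I would list barcode support for each. Direct binding and association in human cells would need their own evidence, and the sequences that didn't score are not established non-binders.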